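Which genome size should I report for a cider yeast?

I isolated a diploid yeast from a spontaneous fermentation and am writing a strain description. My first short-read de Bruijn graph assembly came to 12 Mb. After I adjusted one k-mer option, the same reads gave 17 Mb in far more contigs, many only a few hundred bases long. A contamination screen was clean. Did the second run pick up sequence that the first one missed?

Most people would remove everything below 1 kb and see whether the totals agree. A sharp fall from the total at 200 bp is a useful warning, but the filtered file is no repair. If your yeast is about 1% heterozygous or more, a minor option change can shatter the assembly, adding around half its length in redundant bits while dropping real sequence. Filtering can then leave it too short.

Let the reads settle it. Estimate haploid length and heterozygosity from their k-mer frequencies. Next, map them to each unfiltered assembly, remove duplicate reads, call variants, and record depth and SNPs divided by length.

Genuine additional diploid sequence should have normal coverage. Alleles assembled apart share out the reads, so coverage falls towards half and their SNPs vanish. Check the smaller assembly too, since patches with excess coverage and SNPs suggest merged gene copies.

Report the k-mer size alongside the contiguous assembly that best fits both estimates. The scale of this effect comes from nematode work, so try adjacent option values to see how your yeast behaves.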